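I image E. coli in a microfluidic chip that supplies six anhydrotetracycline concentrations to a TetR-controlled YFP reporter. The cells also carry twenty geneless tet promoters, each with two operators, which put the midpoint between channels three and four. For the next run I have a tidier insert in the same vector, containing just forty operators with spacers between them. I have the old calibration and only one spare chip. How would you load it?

Shift your concentrations downward, and reserve one channel for no inducer. Forty bare operators should sequester more TetR than forty inside promoters, even geneless ones, so the old doses may mostly saturate the reporter. Expect a lower midpoint, brighter uninduced cells and less fold induction. No conversion factor is established, so first titrate both strains and an empty-vector control in a plate, then centre the chip's doses on the new midpoint. If you need the old response, test shorter bare arrays and keep the one that matches it.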